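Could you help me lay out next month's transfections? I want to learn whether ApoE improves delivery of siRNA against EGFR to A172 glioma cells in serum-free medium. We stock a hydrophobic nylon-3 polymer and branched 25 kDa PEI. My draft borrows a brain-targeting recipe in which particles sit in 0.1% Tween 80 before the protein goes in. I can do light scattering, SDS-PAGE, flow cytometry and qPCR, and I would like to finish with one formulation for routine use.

The most valuable change is to delete the Tween 80, also called polysorbate 80. That recipe belongs to solid nanoparticles. With either of your polymers under these culture conditions, it leaves cells taking up no more siRNA than they would without a carrier. Your bench checks would encourage you to keep it, since SDS-PAGE shows extra ApoE and the PEI complexes barely change in size or charge. A smaller amount is not an established solution, and it makes PEI complexes unstable in buffer.

Begin by mixing each polymer with siRNA in 10 mM HEPES, pH 7.2. Set the ratio of protonatable amines to RNA phosphates at 5 for nylon-3 and 7 for PEI, and give the mixtures 30 minutes. Divide each in two. One half stays uncoated, while the other gets ApoE to 12.5 µg/mL and an hour at room temperature.

For uptake, you then have four formulations, with free siRNA as a fifth treatment. Use 24-well plates, 50 pmol of labelled siRNA in each well, and a 24-hour exposure in your serum-free medium. Treat the cells with trypan blue before acquisition so that nylon-3 stuck to their surfaces doesn't exaggerate its performance. Look for an ApoE gain of around 70% with nylon-3 and only around 15% with PEI.

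For silencing, make each formulation with EGFR siRNA and with scrambled siRNA, and compare the pairs by qPCR. Don't expect clear knockdown from either PEI preparation. Plain nylon-3 typically takes target mRNA down by about a third. The added effect of ApoE is less secure than its effect on uptake, so concentrate on that comparison.

Let the qPCR choose your routine formulation. Use directly coated nylon-3 if it lowers EGFR mRNA reproducibly further than plain nylon-3, and otherwise save the ApoE.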